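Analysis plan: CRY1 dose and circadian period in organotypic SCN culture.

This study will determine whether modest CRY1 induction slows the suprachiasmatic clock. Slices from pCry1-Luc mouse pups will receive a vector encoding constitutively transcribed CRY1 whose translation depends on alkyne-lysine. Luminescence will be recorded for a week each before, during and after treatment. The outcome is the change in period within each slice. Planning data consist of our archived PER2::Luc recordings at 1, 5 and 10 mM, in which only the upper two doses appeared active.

Expected effects will be set 0.7–1 h above the archived values at every dose. We therefore anticipate clear lengthening at 1 mM and up to roughly twice the archived response at the higher doses. A multiplier will not be used, as it would carry the old null result forward.

This adjustment follows from checking whether either reporter alters CRY1 or its partners. The archived line expresses the partner PER2 as a luciferase fusion, whereas the study line retains the native protein and appears to react more strongly. Direct reuse of the archive would understate the effects and misplace the threshold. Agreement in baseline period will not be accepted as evidence of equal sensitivity.

The two primary contrasts will be 1 mM and 10 mM against vehicle. Group size for 80% power will follow n ≈ 19 × (SD/effect)² + 1. Discounting the low-dose effect to 0.5 h and assuming an SD of 0.45 h gives 17 slices. Both assumptions will be revised after a pilot in which the two lines share one lot of virus. This is necessary because the adjustment has sparse support and the role of the fusion remains untested.

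The 10 mM group will be enlarged by about 25%, to 22 slices, because rhythms may lose around half their amplitude and some may yield no period estimate. A 5 mM group will be summarised descriptively. Slices without a measurable period will be excluded from period analysis and counted in the report for each group.

Lengthening will be attributed to the oscillator if it continues for several cycles, reverses during the washout week, and is also present in calcium rhythms from the same slices. A one-time displacement of the peaks will be classed as a phase shift, which is all that a fixed reporting delay can produce.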